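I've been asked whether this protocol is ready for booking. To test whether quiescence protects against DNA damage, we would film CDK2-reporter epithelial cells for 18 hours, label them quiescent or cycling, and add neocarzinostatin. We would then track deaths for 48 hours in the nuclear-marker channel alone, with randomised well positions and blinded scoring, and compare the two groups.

Each label has to cover two days of behaviour. When things that respond differently are averaged under one name, even a strong effect can nearly vanish. I'm reminded of stimulated neurons that fire at opposite phases of a current: pooled, the two bursts cancel and the cell scores as unresponsive.

Ours would be dilution. Damage pushes cycling cells into quiescence, and their improved survival would be credited to cycling. We could report no protection precisely because so many cells had acquired it, and the nuclear channel couldn't tell us otherwise.

It isn't ready, because labelling before the drug isn't enough. I'll keep the CDK2 channel on every 12 minutes to the end, and plot already quiescent, converting and persistent lineages apart. Early deaths will pile up among the persistent, so I'll also compare survival from a fixed time after most conversions. And I'll add p21 knockouts, with drug and vehicle, to see whether losing spontaneous quiescence costs survival under stress.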